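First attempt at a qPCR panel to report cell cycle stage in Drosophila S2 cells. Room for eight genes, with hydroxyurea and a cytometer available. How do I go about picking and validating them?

I'd use two reference genes, three G1/S genes and three G2/M genes, and validate them on cells sorted by DNA content. Start with RpL32 and alphaTub84B as references, PCNA, RnrS and Cyclin E for G1/S, and Cyclin B, polo and string for G2/M. Test a few spares, such as Mcm5 and aurora B, since fold changes in S2 cells can be modest. The panel will report phase enrichment across a population, and won't reliably separate G2 from M.

Take primers from FlyPrimerBank, or design 80 to 150 bp products spanning an exon junction where possible. Require 90 to 110% efficiency, a single melt peak and clean no-RT controls after DNase treatment.

If your cytometer sorts, stain live cells with Hoechst 33342 and collect about 100,000 each from G1, S and G2/M, gating out doublets. Expect a large G2 peak, which is normal for S2 cells.

If it only analyses, use hydroxyurea. Pilot 0.5, 1 and 2 mM for about 18 hours on cells in log growth, and choose the lowest dose giving a reversible arrest. Wash twice, release into fresh medium, and sample every two hours for 12 hours, then at 16 and 24, alongside untreated cells. Split each sample between RNA extraction and ethanol fixation for propidium iodide and RNase staining. Synchrony will be partial, and replication stress can itself alter transcripts such as RnrS, so don't select genes on the arrested sample alone.

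Across three independent experiments, keep markers that consistently track the flow fractions, ideally changing twofold or more, and references that stay within about half a cycle at equal RNA input. Score samples as mean G2/M log2 expression minus mean G1/S, then check that score against flow on a fresh experiment. Keep harvest density consistent, because crowding can lower both gene sets together.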